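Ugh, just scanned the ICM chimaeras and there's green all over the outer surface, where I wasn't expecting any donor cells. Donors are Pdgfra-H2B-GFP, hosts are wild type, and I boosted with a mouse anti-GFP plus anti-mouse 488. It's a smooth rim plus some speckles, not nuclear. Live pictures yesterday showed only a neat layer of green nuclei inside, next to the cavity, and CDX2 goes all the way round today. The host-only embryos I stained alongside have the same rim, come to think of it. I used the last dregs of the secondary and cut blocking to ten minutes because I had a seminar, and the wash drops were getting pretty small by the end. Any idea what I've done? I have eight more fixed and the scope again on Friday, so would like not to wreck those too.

That's staining background, and your chimaeras look fine. The host-only embryos have no GFP yet share the rim, and your real signal is nuclear and just where primitive endoderm belongs. The anti-mouse secondary probably stuck to the surface, helped by the short block and small washes, with aggregates from the dregs supplying the speckles.

For Friday:

1. Check one of the eight for native GFP first. H2B-GFP usually survives paraformaldehyde, so you may be able to skip the boost entirely.
2. If you need it, use chicken or rabbit anti-GFP, in a different species from your CDX2 antibody, to avoid mouse-on-mouse background.
3. Permeabilise as usual, then block for an hour in PBS with 0.1% Tween and 5 to 10% serum from the secondary's species.
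4. Spin fresh secondary at top speed for ten minutes, take from the top, and use it at about 1:500 for an hour.
5. Wash three times for ten minutes after each antibody, in about 500 µl, without letting anything dry.

Pilot this on two chimaeras and keep the rest at 4°C in the dark. If you have spare hosts, include one fully stained and one with secondary only. A rim on both implicates the secondary, while a rim on just the first implicates the primary.

Today's scans are probably still usable if you score only green that overlaps nuclei.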